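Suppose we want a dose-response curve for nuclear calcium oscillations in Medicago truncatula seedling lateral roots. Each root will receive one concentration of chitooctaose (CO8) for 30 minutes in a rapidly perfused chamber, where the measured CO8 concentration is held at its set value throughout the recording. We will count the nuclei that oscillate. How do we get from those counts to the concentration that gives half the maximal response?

Begin with what the horizontal axis has to represent. A root responds to the solution around it over time, so call the CO8 concentration there C(t), and call the intended dose C₀. Plotting against C₀ describes the whole exposure only if C(t) stays close to it.

Next, write the balance for the chamber:

change in CO8 = supply − outflow − removal by the root.

After a single addition to a still bath, there is no further supply. Medicago lateral roots then remove about half the CO8 within 10 minutes, and C₀ describes only the start. That is the setting in which one would slow the loss with 1 mM acetazolamide and run solvent controls beside it.

Here, the measured concentration remains at the set value. Whatever the root removes, by whatever means, is replaced, so C(t) = C₀ for the full recording. An inhibitor would have little to protect and could introduce side effects. The ordinary analysis therefore follows.

1. For each root, divide the number of oscillating nuclei by the number observed. Use the same scoring rule and the same 30-minute window every time.
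2. Treat each root as one replicate, because nuclei within a root are not independent.
3. Include buffer-only roots to establish the baseline fraction, b, and doses high enough to establish the plateau, m.
4. Fit the responding fraction to f(C₀) = b + (m − b) × C₀ⁿ / (Kⁿ + C₀ⁿ), where n describes the steepness.
5. Substitute C₀ = K. The last factor becomes one half, so K is the concentration that gives a response halfway between baseline and plateau.
6. Obtain a confidence interval by resampling whole roots within each dose and refitting.

Run the series without acetazolamide, and report K as the half-maximal concentration under continuous perfusion.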